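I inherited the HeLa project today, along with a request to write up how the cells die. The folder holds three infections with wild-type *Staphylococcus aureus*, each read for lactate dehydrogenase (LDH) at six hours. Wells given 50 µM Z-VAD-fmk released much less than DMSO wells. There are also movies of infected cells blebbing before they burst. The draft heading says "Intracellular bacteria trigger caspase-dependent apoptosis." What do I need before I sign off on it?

Normally I would mention cathepsins and calpains, check bacterial counts and accept the heading, but that overlooks a bacterial target. Z-VAD-fmk inhibits staphopain A, which itself promotes blebbing and lysis. Invasion and early replication don't require it, so matching counts would falsely reassure me.

My priority is to run drug against DMSO with wild-type, staphopain A-deficient and complemented bacteria. I'll subtract matched uninfected values and take protection as 1 − (drug LDH / DMSO LDH). The mutant kills late, so I'll sample to ten hours or beyond. If the drug still protects, it has another target. If it doesn't, either it acts on staphopain A or caspases act downstream.

To settle the caspase question, I need knockout cells and movies showing whether activation precedes rupture. I'll also titrate the drug through 50 µM against purified staphopain A, using a fluorogenic substrate with vehicle, no-enzyme and E-64 controls.

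How much this inhibition matters inside cells is unknown. For now, I'll report reduced LDH release, name both targets and drop "caspase-dependent."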